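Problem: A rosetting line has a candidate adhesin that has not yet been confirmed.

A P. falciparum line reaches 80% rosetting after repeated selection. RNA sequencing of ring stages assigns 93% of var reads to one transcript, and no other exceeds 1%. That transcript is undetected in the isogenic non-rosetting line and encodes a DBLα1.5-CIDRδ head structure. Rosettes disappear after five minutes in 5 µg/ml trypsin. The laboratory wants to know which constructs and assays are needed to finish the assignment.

Action: Proceed with this one candidate and confirm its function.

Several candidates need parallel testing when selection leaves two or more abundant, enriched var transcripts. In that setting, a passenger may share the cell surface with the adhesin, and neither exclusivity nor widespread staining tells them apart. This has been described in very few cultured lines. Here, one transcript supplies 93% of the reads and the rest are traces, so there is no abundant rival. The profile fits ordinary single-variant expression, the head structure favors rosetting, and the trypsin sensitivity is consistent with PfEMP1.

1. Express the candidate's NTS-DBLα, the usual erythrocyte-binding region. Make its adjacent CIDR separately as a binding comparator and second immunogen. Leave the downstream domains for later.

2. Incubate each protein with uninfected erythrocytes for an hour on ice, beginning at 100 µg/ml. Measure binding by flow cytometry, with NTS-DBLα from known rosetting and non-rosetting variants as controls.

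3. Raise IgG against the proteins and stain live, mature infected cells from both lines. Expect the stained fraction in the selected line to be near its rosette frequency, with little staining in the non-rosetting line.

4. Add anti-NTS-DBLα IgG to rosetting cultures at 0.1–100 µg/ml for an hour at 37°C. Count the remaining rosettes and compare them with cultures given IgG against an irrelevant variant. An effective antibody should remove most rosettes toward the upper end of that range.

5. Assign the adhesin when surface staining, erythrocyte binding and disruption agree.

If the protein binds but its antibody does not disrupt, keep the candidate, because some antibodies miss the binding site. If the protein does not bind, check its folding and then extend to other domains. The trace transcripts do not warrant constructs or immunizations of their own.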